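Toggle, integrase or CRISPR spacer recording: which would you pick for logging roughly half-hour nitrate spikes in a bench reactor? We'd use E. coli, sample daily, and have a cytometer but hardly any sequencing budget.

I'd pick the integrase. A brief pulse can flip a promoter permanently, the state is inherited, and your cytometer reads it as the fraction of fluorescent cells. A toggle is better only if resetting is essential. One that needs hours at a standard inducer dose may latch in half an hour at a higher one, but your spikes may be too weak for that, so test it at your real nitrate levels and check that it holds between daily samples. Spacer recording can capture event order, but it depends on sequencing and records short pulses inefficiently.

I'd use NarX and NarL with a nitrate-responsive promoter such as PyeaR to drive Bxb1, flipping a constitutive promoter toward GFP. PyeaR works aerobically, although it also responds to nitrite and nitric oxide. For an anoxic reactor, consider the narG promoter, and aerate samples for an hour or so with translation blocked to let GFP mature. Put the reporter in the chromosome or on a low-copy plasmid, with a constitutive red marker for gating.

Leak is the main difficulty, because every accidental flip accumulates. Screen a handful of weak ribosome binding sites, with and without a degradation tag on the integrase. Keep the version that stays off over several days in your actual reactor medium but responds clearly to a 30-minute pulse. Aim for about 10 to 20% switching per spike, so that later spikes still register.

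Calibrate with pulses of 10, 30 and 60 minutes across your expected nitrate range. Then count around 50,000 cells daily, alongside a control held at baseline nitrate. Divide each day's increase in the on fraction by the previous day's off fraction, and subtract the control's value. Reseed with fresh cells once roughly 70% have switched, and check beforehand that on and off cells grow equally fast.

Daily samples will give you cumulative exposure, so one large spike can look like two small ones. If you need exact counts or timing, add a nitrate probe or an autosampler.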